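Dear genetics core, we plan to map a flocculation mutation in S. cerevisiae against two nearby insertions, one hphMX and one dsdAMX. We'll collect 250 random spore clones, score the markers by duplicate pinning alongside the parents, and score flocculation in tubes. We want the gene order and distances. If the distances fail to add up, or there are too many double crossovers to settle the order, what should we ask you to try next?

Your map will be built by counting uncommon events, each recognized through a phenotype. In any such count, a modest rate of misreading can rival the true signal. Most individuals belong to the common class, so most mistakes move them into a rare one.

Here, a parental-type spore misread on D-serine becomes an apparent recombinant. If that marker lies in the middle, it becomes an apparent double crossover. Distances to the insertion would be inflated, and you might infer the wrong order. Collecting more spores would leave the proportion of mistakes unchanged.

We would first verify the dsdAMX calls. This marker can be misscored on plates far more often than antibiotic markers, although the supporting evidence is small and the cause is unexplained. Duplicate pins repeat any systematic error, and correct parents or an even marker ratio don't vouch for individual spores.

Send us all 250 clones, not only the apparent recombinants, since miscalls could go either way. We'll run a colony PCR that gives one band size for the insertion and another for the unmodified site, with parental and no-template controls. We'll also check hphMX in about 30 clones. After retesting discrepancies from single colonies, we'll recalculate the map. If miscalls were responsible, the excess crossovers should disappear.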